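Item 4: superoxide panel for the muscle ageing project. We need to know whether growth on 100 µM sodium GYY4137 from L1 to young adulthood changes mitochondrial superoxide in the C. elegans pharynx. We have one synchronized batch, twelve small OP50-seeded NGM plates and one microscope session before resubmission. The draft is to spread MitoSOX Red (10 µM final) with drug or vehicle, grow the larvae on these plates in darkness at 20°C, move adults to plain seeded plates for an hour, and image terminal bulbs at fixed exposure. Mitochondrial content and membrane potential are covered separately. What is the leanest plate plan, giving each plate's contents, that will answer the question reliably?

If the treated bulbs came out dimmer, what besides superoxide could have done it? Mitochondrial content and membrane potential are covered, darkness limits photo-oxidation, and the hour on plain food reduces dye in the lumen. What bothers me is that drug and probe share a bacterial lawn for about three days. MitoSOX can oxidise there, and a sulfide donor could alter that process directly or through the bacteria. The groups would then eat different amounts of intact probe and fluorescent product, and clearing would not remove product already in mitochondria.

I do not know that this happens, but the draft could not distinguish it from the biology. A drug-only plate would test autofluorescence without touching this problem. It is cleaner to grow worms without dye and stain them afterwards on identical drug-free plates. That also stops the signal accumulating across larval development.

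The price is that a rapidly reversible effect could fade. Since I am asking about the result of growth on the drug, a few hours away from it seems acceptable. Feeding differences could still affect loading, so I would not make much of a marginal shift, and red fluorescence is not wholly specific for superoxide.

Two populations per condition, each with growth, staining and clearing plates, use all twelve. With fewer, I could not separate treatment from one odd plate. Unstained worms can come straight from the growth plates.

I will use twelve seeded plates: two with 100 µM GYY4137 and two with vehicle, all dye-free; four with 10 µM MitoSOX alone, staining each young adult population for about three hours; and four plain for the hour's clearance. I will image at fixed exposure, subtracting background from unstained siblings. I am fairly confident this avoids the risk of drug–probe interference and will reveal a substantial, persisting change.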